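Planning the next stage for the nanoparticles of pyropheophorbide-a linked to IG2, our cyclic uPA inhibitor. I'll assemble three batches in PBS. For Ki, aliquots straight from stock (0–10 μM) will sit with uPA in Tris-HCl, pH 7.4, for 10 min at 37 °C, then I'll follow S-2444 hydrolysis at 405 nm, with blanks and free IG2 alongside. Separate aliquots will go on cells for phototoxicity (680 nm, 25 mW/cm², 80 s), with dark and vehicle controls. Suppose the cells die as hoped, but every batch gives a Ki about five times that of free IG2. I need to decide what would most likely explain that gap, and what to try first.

Let's follow the peptide. Free IG2 can present its binding loop from any direction, whereas assembly crowds it against its neighbours and a hydrophobic core. We calculate Ki from total conjugate, so if only a fifth is reachable, we get a fivefold gap with no loss of intrinsic affinity. The attached dye could also hinder binding, and fivefold costs only about 1 kcal/mol.

Could singlet oxygen have damaged the peptide? The enzyme aliquots never receive the 680 nm dose. Room light and the 405 nm beam can excite the dye, but we would need about 80% inactivation, which is implausible from brief, weak exposure of largely self-quenched particles. The dye also absorbs at 405 nm, but a steady offset leaves slopes unchanged while we stay within the reader's linear range.

So we would most likely be seeing restricted access to IG2 in the particles, which is compatible with good photokilling. First, let's disperse them with a mild nonionic detergent that uPA tolerates, confirm disassembly by light scattering or recovered fluorescence, and remeasure Ki beside free IG2 in the same buffer. Recovery would implicate packing, while a persistent gap would point to the attachment itself. A longer hydrophilic spacer is then the sensible redesign.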